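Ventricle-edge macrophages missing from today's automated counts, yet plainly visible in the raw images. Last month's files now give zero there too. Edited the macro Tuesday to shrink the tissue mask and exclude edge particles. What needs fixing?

Tuesday's edit is almost certainly responsible, since old files now fail too. Shrinking the mask removes the ventricular border, and edge exclusion can discard cells touching the selection boundary.

1. Save the current macro, then undo each change separately on one old image, overlaying the mask and detections to see which matters.
2. Detect cells using the unshrunk mask extended into the lumen, with "exclude" removed from Analyze Particles if this is Fiji.
3. Assign cells by centroid to parenchyma or a ventricular band, starting around 20 µm either side of the wall. If the edit targeted outer edge artifacts, trim only that edge.
4. Check against last month's saved results and a few hand counts, then rerun everything being compared with one version, writing to a new folder.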